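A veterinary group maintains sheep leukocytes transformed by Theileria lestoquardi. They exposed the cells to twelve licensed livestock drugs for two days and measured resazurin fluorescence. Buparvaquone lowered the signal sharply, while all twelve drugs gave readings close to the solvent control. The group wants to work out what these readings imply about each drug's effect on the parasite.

Fluorescence is approximately F = aN, where N is host number and a is metabolic activity per cell. Let P be parasite nuclei per cell. P affects F mainly through the host, and that dependence need not be proportional. If a depleted schizont still sustains growth, P falls while F holds steady. Conversely, a host poison lowers F whatever happens to P. Thus F cannot determine P.

In cattle Theileria, load can fall about as far as with buparvaquone while hosts multiply normally for days. That evidence is narrow and the explanation unproven, so check your sheep cells directly.

Stain every treatment with DAPI and a parasite nuclear marker verified in this species. Count hosts, and estimate P from at least 50 cells per condition in three experiments. The fraction remaining is P(treated)/P(vehicle), which gives:

Reduction = 1 − P(treated)/P(vehicle).

Call hits when reduction exceeds control variation, for example by three standard deviations. Use N afterward to flag hits needing toxicity tests on uninfected cells. Until P is measured, the antiparasitic activity of all twelve drugs remains undetermined.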